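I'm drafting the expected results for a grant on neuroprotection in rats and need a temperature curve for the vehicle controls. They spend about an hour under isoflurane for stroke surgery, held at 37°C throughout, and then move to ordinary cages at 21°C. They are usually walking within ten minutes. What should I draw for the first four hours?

Draw a fall from 37°C to roughly 34.5°C about 45 minutes after waking, followed by a gradual return over a few hours. Make the group mean slightly shallower, since individual troughs occur at different times. Isoflurane increases heat loss and suppresses heat production, and regulation can remain impaired in rats that are already walking. Add no offsetting fever without evidence, as even warmed stroke rats may sit at just 37–38°C. This prediction rests on rats without stroke, so check it with implanted loggers reading every five minutes.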